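Can a reporter create the behaviour it reports? I have been reading about slow, sensitive calcium indicators in the mouse dentate gyrus, part of the brain's memory circuitry. Strong expression makes the neurons more excitable, possibly by buffering calcium, and can eventually cause seizures. That gradual rise could pass for learning. What I take from this is that a change over time may come from time spent with the sensor.

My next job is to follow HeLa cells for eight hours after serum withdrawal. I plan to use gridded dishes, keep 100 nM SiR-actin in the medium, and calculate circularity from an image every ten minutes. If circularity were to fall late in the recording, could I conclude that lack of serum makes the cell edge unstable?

Here too, a sensor stays bound to something functional while the clock runs, so any disturbance it causes can grow alongside the response I want. My stain stands in for the indicator, and serum withdrawal for the learning. Stain-induced blebs would lengthen each outline and should lower circularity, by an amount I can't predict. I could end up blaming starvation for my own labelling.

I couldn't draw that conclusion, then. SiR-actin at 100 nM can give HeLa cells blebs and aggregates in six hours, probably through filament stabilisation. Speeding up labelling with verapamil can bring blebs within one. I will use the more loosely binding SiR-XActin, which stains evenly without those defects, at 0.5–1 µM from two hours before the start. I'll skip verapamil and washing, put the probe in the serum-free medium too, and compare stained with unstained cells in transmitted light for the full ten hours.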